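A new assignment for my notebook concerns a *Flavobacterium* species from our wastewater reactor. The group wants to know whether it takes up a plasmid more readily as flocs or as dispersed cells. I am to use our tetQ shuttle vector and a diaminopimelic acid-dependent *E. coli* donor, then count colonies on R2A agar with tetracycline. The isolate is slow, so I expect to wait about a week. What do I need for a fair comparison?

Above all, I need to mate both flocs and dispersed cells with the same donor minus its plasmid. I will spread these at the same density as the real matings, omit diaminopimelic acid, and keep them for at least seven days.

Simply counting would assume that only transconjugants grow. Yet in one *F. psychrophilum* strain on TYES, tetracycline plates can develop hundreds of colonies by days 6–7 with no plasmid transfer. That leaves my species on R2A an open question, so my counts are unverified until the controls are blank. Otherwise I might credit flocs with better uptake when I am only counting background.

The controls cost a few plates. If they stay empty, I keep tetQ. If they grow, I move to a gentamicin-marked vector and start at 10 µg/mL, which in *F. psychrophilum* largely prevents background and gives transconjugants in about 3–4 days.

I will set up all four matings together, and compare flocs with dispersed cells using a selection that gives blank controls and clones confirmed by plasmid extraction.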